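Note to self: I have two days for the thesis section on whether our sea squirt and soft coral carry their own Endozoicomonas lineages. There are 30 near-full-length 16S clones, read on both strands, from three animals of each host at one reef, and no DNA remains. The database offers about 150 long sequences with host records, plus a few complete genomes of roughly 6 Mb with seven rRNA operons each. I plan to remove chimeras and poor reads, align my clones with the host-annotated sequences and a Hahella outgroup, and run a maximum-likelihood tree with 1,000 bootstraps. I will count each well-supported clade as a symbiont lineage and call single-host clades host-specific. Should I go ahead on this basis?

Let's see what a clade can mean with these numbers. Thirty clones from six animals is about five per animal, while a single bacterium may carry seven 16S copies. One strain could therefore supply every clone from an animal without ever giving the same sequence twice.

Would the differences be large enough to matter? Polymerase errors might contribute a base or two per clone, but they are mostly scattered and would lengthen tips without building supported groups. Reading both strands handles most base-calling errors, and chimeras are already being removed. Neither Hahella nor the number of bootstraps worries me.

Operon differences behave otherwise. Copies differing by 1% across 1,500 bases give fifteen changes, inherited and recovered repeatedly, which is ample for strong bootstrap support. Gene conversion tends to homogenise copies, but I cannot assume it has won in this genus. If it has not, one organism could appear as two or three lineages. Sparse sampling could then make those look host-specific. A variant occupying one operon in seven has about a 10% chance of being missed in fifteen clones, even when its owner is the only strain present, and far more in a mixture.

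With no DNA left, we cannot link the clones to genomes, but the complete genomes offer a yardstick. Extracting all seven copies from each adds only a few dozen sequences and perhaps an hour. If each genome's copies cluster tightly, the planned reading gains support. If they scatter among supported clades, splits of that depth cannot be counted as separate organisms. So few genomes give only a rough scale, and whether our own strains are heterogeneous remains a risk.

I am fairly sure the tree is worth running, but I would change the counting rule. Include every operon copy, labelled by genome, and count clades separately only when their divergence clearly exceeds the within-genome spread. Describe those recovered from several animals of just one host as host-associated at this reef, since three animals each cannot establish specificity.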